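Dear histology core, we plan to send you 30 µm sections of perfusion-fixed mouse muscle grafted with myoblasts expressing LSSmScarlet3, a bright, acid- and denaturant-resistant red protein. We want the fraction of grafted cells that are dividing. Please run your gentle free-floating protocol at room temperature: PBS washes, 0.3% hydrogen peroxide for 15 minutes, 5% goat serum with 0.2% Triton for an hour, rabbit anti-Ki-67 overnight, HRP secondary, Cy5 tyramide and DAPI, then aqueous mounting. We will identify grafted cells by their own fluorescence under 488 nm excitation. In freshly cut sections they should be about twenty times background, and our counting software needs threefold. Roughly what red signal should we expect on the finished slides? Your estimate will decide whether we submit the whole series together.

You begin at twenty times background and need three. Allowing for the background itself, that means keeping a little over a tenth of the protein's fluorescence, which sounds comfortable until we go through the steps.

Fixation is already included in your starting figure. PBS, serum and dilute Triton should neither unfold a fixed fluorescent protein nor wash much of it away. There is no heat retrieval or alcohol, and the mountant is aqueous. Cy5 is poorly excited at 488 nm, so suitable filters should keep it out of your red measurement.

That leaves the peroxide, which at 0.3% is nearly 90 millimolar. This block was devised for enzyme staining, where nothing has to remain fluorescent, and our relaxed attitude to it comes from familiar reporters that often survive. Does your protein's toughness put it in that group? Resistance to acid and denaturants shows that the fold holds together. Peroxide is small enough to enter an intact fold and react with what is inside.

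The unusual feature here is red emission from blue excitation. That depends on a chromophore resting in its neutral, protonated form and giving up a proton after absorbing light. Red chromophores contain a reactive acylimine bond, and the neutral form lacks the negative charge that should help protect it from peroxide attack. Oxidation of nearby residues could also disrupt the proton transfer. Either change could be permanent, and neither requires unfolding.

This is a chemical argument, and it does not give me a reaction rate. However, peroxide will be in enormous excess and will cross a thin floating section quickly, so a susceptible protein could lose nearly everything in fifteen minutes. Partial loss would also hide the dimmest cells first, which could bias your dividing fraction.

My planning estimate is about twice background, below your software's threshold, so please do not submit the whole series together. Send two adjacent spare sections first, and we will process one with the peroxide block and one without, then compare their red signals at identical settings. I think failure is only somewhat more likely than not, but I am confident that this small delay is justified.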